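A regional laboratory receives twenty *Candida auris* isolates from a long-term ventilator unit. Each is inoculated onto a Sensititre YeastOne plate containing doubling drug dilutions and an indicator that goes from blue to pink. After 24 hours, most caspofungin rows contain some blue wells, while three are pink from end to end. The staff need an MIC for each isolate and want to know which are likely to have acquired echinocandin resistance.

An MIC concerns growth, whereas the indicator reports metabolism. Color is therefore a sound substitute only while the two fall together.

Under caspofungin, wild-type cells may be inhibited yet active enough to turn every well pink, probably through the paradoxical effect seen at high concentrations. An *FKS1* mutant also turns every well pink, by growing. Since both produce one color pattern, separating them requires looking at growth itself.

Let G(c) be the growth seen on the well bottom with a magnifying mirror at concentration c, and G(0) that in the drug-free control. For the three pink rows, the MIC is the lowest c where G(c)/G(0) is about 0.5 or less. It is off-scale only if no such c exists. Note the endpoint used. For the other rows, take the first purple or blue well.

Because this estimate is subjective, add separate evidence. Read anidulafungin and micafungin by color, and sequence *FKS1* if either exceeds 0.25 mg/L. That cutoff is empirical and thinly supported, so verify both it and the off-label reading against sequenced isolates and reference microdilution.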